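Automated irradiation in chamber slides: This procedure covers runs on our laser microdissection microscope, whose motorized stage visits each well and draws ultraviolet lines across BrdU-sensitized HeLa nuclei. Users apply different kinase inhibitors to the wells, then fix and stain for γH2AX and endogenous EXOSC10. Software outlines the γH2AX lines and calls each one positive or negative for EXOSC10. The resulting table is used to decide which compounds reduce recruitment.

An immediate run would tend to label real recruitment as negative, even in vehicle wells, because nucleolar EXOSC10 outshines the lines.

1. Pretreat every comparison well with 40 nM actinomycin D for one hour before irradiation. This is the essential step, as inhibiting RNA polymerase I frees EXOSC10 into the nucleoplasm.
2. Check the dilution, which is 1:1,000 from a 40 µM stock. An overdose reaches polymerase II, impairs recruitment and can mimic a hit.
3. Time additions to follow the stage's route, and retain the drug through medium changes, so that exposure is equal.
4. Inspect unirradiated cells in each condition. Unequal release would bias the comparison, and the drug itself may raise γH2AX.
5. Irradiate an extra well without actinomycin D. The improvement has only been described qualitatively and needs confirming on this instrument.
6. Fix 30 minutes after irradiation, when recruitment should be visible, and report the percentage of γH2AX lines containing EXOSC10.
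7. Drop the pretreatment when following up hits with RPA, RAD51 or repair assays, because intercalation and nucleolar stress could distort them.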